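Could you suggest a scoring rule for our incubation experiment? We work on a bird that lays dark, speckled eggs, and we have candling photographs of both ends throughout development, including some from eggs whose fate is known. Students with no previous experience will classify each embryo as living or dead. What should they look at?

Dark, speckled shells can mask blood vessels, so demanding visible vessels makes living embryos look dead. Have students judge the air cell's outline in the blunt-end view instead. A crisp outline suggests life, while an indistinct one suggests death or infertility. Set poor images aside. The outline sharpens with development, so learn from eggs that hatched how early it can be trusted. Evidence for this rule is narrow, so try it blind on your known eggs, and get an experienced person to candle again before discarding any.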